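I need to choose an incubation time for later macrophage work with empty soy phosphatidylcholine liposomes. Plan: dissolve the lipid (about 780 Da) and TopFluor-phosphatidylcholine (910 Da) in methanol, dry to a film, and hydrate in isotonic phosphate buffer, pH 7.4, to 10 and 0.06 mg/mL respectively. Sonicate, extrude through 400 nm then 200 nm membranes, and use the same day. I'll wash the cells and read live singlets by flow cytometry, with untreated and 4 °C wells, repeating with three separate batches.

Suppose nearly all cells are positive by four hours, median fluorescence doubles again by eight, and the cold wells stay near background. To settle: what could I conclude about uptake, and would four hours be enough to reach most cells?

TopFluor-phosphatidylcholine sits in the bilayer as a phospholipid, and its fluorescence is largely insensitive to pH, so it remains visible in acidic endosomes. Flow cytometry reports the total label associated with each cell, whether on the surface or inside. At 4 °C, liposomes can still bind, but endocytosis essentially stops.

Could the dye be quenched in the liposomes and then brighten as they are digested, mimicking continued uptake? That would require a crowded membrane, generally several mole percent of label. Here there is about 0.066 mM probe in 12.8 mM lipid, or roughly 0.5 mol%. Any dequenching at that loading would be far too small to explain a doubling, so the signal is a reasonable measure of accumulated liposomal lipid.

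Cold wells near background indicate that little surface-bound material survives washing. The strong signal in warm cells therefore supports temperature-dependent uptake, consistent with endocytosis. The percentage positive and the median answer different questions: nearly all cells have taken up detectable lipid by four hours, and the typical cell holds about twice as much by eight. The percentage has reached its ceiling while the amount per cell is still rising.

Four hours is enough to reach most cells at this dose, given agreement across the three batches. I'll use four hours for the later work, and extend to eight only when I want more lipid per cell.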